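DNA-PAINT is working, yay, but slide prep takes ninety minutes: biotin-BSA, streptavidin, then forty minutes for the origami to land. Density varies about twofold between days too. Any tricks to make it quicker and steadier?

You can get this down to about twenty minutes. Give biotin-BSA (1 mg/mL) and streptavidin (0.2–0.5 mg/mL) three minutes each, with washes between. Then use roughly five times your current origami concentration for five minutes, in buffer with 10 mM MgCl₂, and adjust from there.

For steadier density, make single-use aliquots of one origami batch in low-binding tubes and dilute freshly with 0.05% Tween-20. Remove excess biotinylated staples thoroughly, since they compete for streptavidin.

The best trick is to load on the microscope with a few nanomolar imager present, or an always-on dye in a spare channel, and rinse when the density looks right. If origami is scarce, keep the long incubation and prepare several channels together, stored sealed in the fridge for the next day.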